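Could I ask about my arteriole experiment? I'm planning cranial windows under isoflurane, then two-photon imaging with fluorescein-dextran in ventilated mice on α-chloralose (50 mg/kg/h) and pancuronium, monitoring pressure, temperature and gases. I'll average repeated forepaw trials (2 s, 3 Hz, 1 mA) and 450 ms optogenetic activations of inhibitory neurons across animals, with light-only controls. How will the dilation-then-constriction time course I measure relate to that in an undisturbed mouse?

By the time you image, your mouse has had surgery, a change of anaesthetic and paralysis. Residual isoflurane dilates arterioles and blunts further dilation, but this should largely fade over roughly 30 to 60 minutes. Wait for stable diameters and keep the window warm, since rectal temperature misses cortical cooling. Pancuronium hides movement, so judge anaesthetic depth from pressure and heart rate.

The more interesting worry is that chloralose, by enhancing GABAergic inhibition and shifting which neurons respond, creates the constriction. It would have to introduce a phase that is otherwise absent. That is unlikely, because inhibitory neurons already carry both dilators and constrictors, including nitric oxide and neuropeptide Y, and post-stimulus undershoots also occur in awake animals. Your brief stimuli and controlled gases and pressure also make a systemic cause unlikely. Changes in the size and speed of each phase are much more plausible.

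I would expect the same dilation-then-constriction sequence in an undisturbed mouse, particularly for the optogenetic stimulus. Awake responses will probably be somewhat faster, with a different balance between phases, so report your amplitudes and latencies as values under chloralose. You would need a few awake, habituated mice only to transfer those exact numbers.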